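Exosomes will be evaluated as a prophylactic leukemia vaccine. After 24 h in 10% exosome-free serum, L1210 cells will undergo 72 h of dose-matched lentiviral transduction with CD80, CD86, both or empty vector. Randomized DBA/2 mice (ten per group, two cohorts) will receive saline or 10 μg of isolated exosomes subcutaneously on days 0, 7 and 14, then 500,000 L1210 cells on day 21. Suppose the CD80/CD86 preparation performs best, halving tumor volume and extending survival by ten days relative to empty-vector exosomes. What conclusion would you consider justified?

Lentiviral transduction could alter the size or composition of the exosomes, but the empty-vector cells receive the same viral dose for the same time, and the mice receive equal amounts of exosomes. General effects of transduction are therefore shared and would not explain the advantage over that group. Randomization and two cohorts add confidence, assuming the benefit appears in both and is statistically supported.

The result is also biologically plausible, because CD80 and CD86 can provide costimulation alongside the leukemia antigens that exosomes carry. Tumor size and survival do not establish that mechanism, however, and the combination performing best does not itself demonstrate synergy. Since vaccination precedes challenge, the finding applies to prophylaxis.

The justified conclusion is that expressing both CD80 and CD86 in L1210 cells makes their exosomes a more effective prophylactic vaccine in DBA/2 mice, giving partial protection that halves tumor volume and extends survival by ten days relative to empty-vector exosomes.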